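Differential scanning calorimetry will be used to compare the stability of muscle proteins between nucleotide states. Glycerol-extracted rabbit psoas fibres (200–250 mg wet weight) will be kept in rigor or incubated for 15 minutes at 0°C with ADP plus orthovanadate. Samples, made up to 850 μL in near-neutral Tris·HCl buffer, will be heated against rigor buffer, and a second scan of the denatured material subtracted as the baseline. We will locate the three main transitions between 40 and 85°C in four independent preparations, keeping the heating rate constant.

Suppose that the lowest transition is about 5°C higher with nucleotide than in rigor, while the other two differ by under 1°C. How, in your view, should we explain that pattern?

ADP and vanadate become trapped together in the myosin active site, forming a long-lived mimic of the ADP–phosphate state. This makes the head more compact and thermally stable while weakening its binding to actin. A transition belonging to the heads should therefore move upwards, whereas the myosin rod has no nucleotide site and should barely respond.

Tris does acidify on warming, by roughly 0.02–0.03 pH units per degree, so these proteins melt at a lower pH than the one set at the bench. That may influence the absolute transition temperatures. To explain the shift, however, the pH would have to differ substantially between conditions, and both share the same buffer and heating programme. At any given temperature they have essentially the same pH, so the comparison stands.

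The pattern is best explained by selective stabilization of the myosin heads in the ADP–vanadate state, which identifies them as the main contributor to the lowest transition. The other two, probably dominated by the myosin rod and actin filaments, are largely unaffected.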